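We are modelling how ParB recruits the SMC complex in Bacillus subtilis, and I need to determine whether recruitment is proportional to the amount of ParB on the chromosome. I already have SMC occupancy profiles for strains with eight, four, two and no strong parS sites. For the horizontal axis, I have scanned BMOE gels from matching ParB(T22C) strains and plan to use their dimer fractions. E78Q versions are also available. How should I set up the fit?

The usual shortcut equates dimer fraction with loaded ParB, but cellular T22C dimer stays near background even with every site, apparently because much localized ParB is open. Your slope would mostly reflect noise. E78Q closes largely without parS, so it cannot supply the axis either.

Measure hydrolysis-proficient ParB by ChIP-qPCR relative to input, using your strain without strong sites as baseline. For totals, integrate background-subtracted ChIP-seq signal over entire enriched regions, ideally with a spike-in. Fit SMC occupancy against that relative ParB occupancy, measuring each strain instead of assuming that it scales with site number.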